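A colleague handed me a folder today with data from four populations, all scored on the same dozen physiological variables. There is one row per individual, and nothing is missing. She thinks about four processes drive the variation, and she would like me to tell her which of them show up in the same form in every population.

My first instinct is four PCAs and a .95 congruence threshold. But four fits mean four doses of noise, and even the most favorable rotation often leaves identical components below that line. Getting .89 would settle very little.

What I need is the price, in fit, of insisting on identical loadings. After standardizing within populations, I'll fit Xᵢ ≈ Fᵢ[C, Bᵢ]ᵀ, with s shared columns in C and 4−s local columns in Bᵢ, seeded from pooled PCA and each population's residuals.

Each round, the SVD Xᵢ[C, Bᵢ] = UDVᵀ gives me scores Fᵢ = √nᵢ·UVᵀ for nᵢ individuals. Regressing everyone's data on shared scores gives C, and regressing each population on its local scores gives Bᵢ. I'll stop when nothing changes.

Then I'll graph explained variance for s = 0 through 4. A nearly flat stretch supports sharing, and I'll take the s just before the drop. This is unproven with so few populations, so I'll try different starts, five components, and simulated data where I know the answer.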